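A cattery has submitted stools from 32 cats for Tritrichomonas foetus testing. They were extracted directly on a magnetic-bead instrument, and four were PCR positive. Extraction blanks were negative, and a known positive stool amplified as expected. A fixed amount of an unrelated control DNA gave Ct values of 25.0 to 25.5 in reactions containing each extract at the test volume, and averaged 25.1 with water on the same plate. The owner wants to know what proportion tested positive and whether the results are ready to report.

A Ct reflects both how much target enters a reaction and how well that reaction works. Ideally, product doubles every cycle, so a delay of d cycles makes the starting amount look 2^d times smaller. A weak positive can then disappear altogether.

This happens when bead extraction carries inhibitors over from feces, which can affect nearly every cat sample. In that case, washing the stool in 2:1 chloroform:methanol and extracting the dried solids can recover several cycles. Whether there are cycles to recover here follows from the control DNA.

1. Confirm that the comparison is fair. Every control reaction received the same amount of a target the stools lack. The extracts were present at the test volume, and the water reactions shared their plate, so drift between runs plays no part.

2. Calculate ΔCt as the Ct with extract minus the mean Ct with water. The values run from 25.0 − 25.1 = −0.1 to 25.5 − 25.1 = 0.4.

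3. Apply the thresholds. A ΔCt above 1 indicates inhibition, and above 3 indicates strong inhibition. Every extract falls well below 1. Apparent recovery, approximately 100 × 2^(−ΔCt), is about 76% even for the slowest, a gap comparable to ordinary replicate variation.

4. Check the extraction separately, since DNA added to the PCR cannot reveal earlier losses. The known positive stool behaved as expected, and the blanks show no contamination.

5. Accept the existing calls and divide positives by cats tested. Four of 32 is 12.5%.

These extracts are uninhibited, so a solvent wash would add handling and hazardous waste with little to gain. Report the four cats as positive and the other 28 as not detected in the submitted sample. Keep the usual extraction, and include the same control with future batches.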